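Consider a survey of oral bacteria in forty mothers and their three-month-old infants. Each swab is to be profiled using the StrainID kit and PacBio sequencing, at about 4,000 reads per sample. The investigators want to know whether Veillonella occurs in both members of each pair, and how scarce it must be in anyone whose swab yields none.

StrainID reads span 16S-ITS-23S, and such profiles can omit an abundant genus altogether. Neither 4,000 reads nor Veillonella in the mother therefore caps its abundance in her infant. The effect awaits replication and is inconsistent across laboratories, so investigators should examine their own procedure with a Veillonella-containing mock, processed from start to finish in duplicate. Recovery of every member near its expected proportion in both profiles justifies the usual limit, 3/4,000, for the included strains. Without that result, record "not detected by this workflow" and leave abundance unbounded until a separate assay establishes a ceiling.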